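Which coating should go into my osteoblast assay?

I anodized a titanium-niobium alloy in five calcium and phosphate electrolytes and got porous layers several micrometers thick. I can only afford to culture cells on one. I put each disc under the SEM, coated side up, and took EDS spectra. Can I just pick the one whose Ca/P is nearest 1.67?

Measure polished cross-sections before choosing. From above, the beam meets rough features and blends depths, and Ca/P can come out as much as roughly 0.5 higher than in section. The excess differs among coatings, so your favorite could change.

Run three or more EDS line scans across each sectioned coating. Keep the outermost 2 µm, leaving out resin, pores and inner oxide, and divide mean calcium atomic percent by mean phosphorus atomic percent. This tends to match diffraction better, though evidence is limited, so confirm hydroxyapatite by diffraction on an uncut disc.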